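Enzyme digestion is meant to identify a sugar chain by removing one kind of sugar at a time. A chain that disappears when kidney fucosidase joins the mixture is therefore scored as containing fucose. It may have none, probably because a contaminating enzyme opens it to digestion.

Antimycin A is likewise used to ask one question, namely what happens when respiration stops. Yet one lot can halt heart-derived cells while others scarcely slow them, for unknown reasons. In both cases, a property of the reagent is read as a property of the sample.

**Worked case**

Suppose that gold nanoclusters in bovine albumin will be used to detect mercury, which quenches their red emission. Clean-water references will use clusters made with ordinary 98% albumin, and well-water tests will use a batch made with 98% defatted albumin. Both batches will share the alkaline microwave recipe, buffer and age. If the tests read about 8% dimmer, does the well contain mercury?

Reference and unknown are measured with different versions of a reagent, so any gap between the versions is assigned to the unknown. Albumin grade here stands where the enzyme preparation and inhibitor lot stood. Defatted albumin happens to give clusters that are dimmer by about this much, so clean water could be declared contaminated.

Unlike the antimycin difference, this one can be controlled directly. Bound fatty acids modestly raise quantum yield, so make one batch from ≥98% non-defatted albumin and use it for references and tests alike. If only defatted protein is available, add six equivalents of palmitic acid (62 µL of 15 mg/mL in ethanol per 40 mg) for about a quarter more yield. Do this before or immediately after synthesis, and then divide the batch.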